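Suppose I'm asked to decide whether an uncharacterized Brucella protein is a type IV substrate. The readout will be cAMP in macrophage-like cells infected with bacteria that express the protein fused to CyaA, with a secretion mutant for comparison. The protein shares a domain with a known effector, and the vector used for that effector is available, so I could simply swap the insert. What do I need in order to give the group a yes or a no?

The cAMP signal from a Brucella effector can depend on which end carries CyaA, and two effectors with the same kind of domain can favor opposite ends. That means the relative's vector doesn't tell me how to tag my protein. If I only swap the insert, I could miss or under-read a real substrate.

So I need CyaA–candidate and candidate–CyaA in the same backbone, each in wild type and in the secretion mutant, with expression confirmed by anti-CyaA blot. Uninfected cells and CyaA alone will define background, and a known substrate will show that the assay works.

A yes takes only one orientation that rises above background and clearly drops in the mutant. A signal that persists in the mutant doesn't count.

A no takes more. One expressed but silent fusion leaves the question open. If both are silent with working controls, I'll inspect them by blot, assay calmodulin-stimulated cyclase in bacterial lysate, and fix and rerun any that is scarce, clipped or inactive. With two intact, active, silent fusions, I'll tell the group that translocation was not detected at the time I sampled.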